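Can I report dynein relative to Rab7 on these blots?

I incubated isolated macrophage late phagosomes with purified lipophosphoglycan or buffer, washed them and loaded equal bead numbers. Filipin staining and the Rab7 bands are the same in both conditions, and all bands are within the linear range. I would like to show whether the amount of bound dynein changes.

Yes. Divide dynein by Rab7 in each lane, then by the control ratio, and summarize across independent preparations.

That calculation misleads when treatment removes the reference. Cholesterol extraction can take away about half the Rab7 and flotillin while dynein stays, falsely suggesting a doubling. Your Rab7 per bead is unchanged, so your ratio tracks dynein amount. Experience with retention varies among labs, so keep checking the raw Rab7 bands in your repeats.

Describe the result as abundance, since dynein can become less clustered and transport can fail without any detaching.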